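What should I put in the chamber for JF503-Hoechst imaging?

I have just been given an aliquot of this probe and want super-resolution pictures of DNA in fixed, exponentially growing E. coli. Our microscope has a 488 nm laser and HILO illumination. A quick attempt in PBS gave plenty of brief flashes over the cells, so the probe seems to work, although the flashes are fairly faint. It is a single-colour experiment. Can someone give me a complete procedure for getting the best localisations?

The most useful change is to swap PBS for Tris with cysteamine (MEA). Your flashes come from binding and unbinding, so it seems logical to skip switching buffers, particularly as thiols push many dyes into dark states. Yet Hoechst conjugates of JF503, JF549 and JF646 emit more photons per frame in Tris/MEA, while their binding times hardly change. Yours benefits most. Expect precision to move from the high teens to around a dozen nanometres, which is like collecting twice the light.

1. Treat the fixed cells with 0.5% Triton X-100 for 45–60 minutes and wash them.
2. On the day, make 100 mM Tris, 100 mM MEA and 10 mM NaCl. Set the pH to 8.0 once the MEA is in. You do not need an oxygen scavenger.
3. Start with 400 pM probe and work up towards 800 pM, stopping before spots overlap. The best level varies with growth and sample preparation.
4. Collect 10,000–15,000 frames in HILO at 1–5 kW/cm². Use 20–30 ms exposures, since events last roughly 20–50 ms.
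5. Record the same cells in PBS and in the new buffer without touching the settings, washing at least three times at the changeover. Compare photons per frame and nearest-neighbour (NeNA) precision before any merging.
6. Check that events have not become shorter, which could signal induced blinking, and that localisations arrive at a steady rate. Then merge consecutive localisations and render the image.

Use the whole recipe. It differs from PBS in buffer species, pH, salt and thiol, and it is not established which matters. A matched buffer lacking only MEA would test the thiol's role. Don't count on the same benefit with other dyes or live cells.

If you later add PALM with PAmCherry, use thiol-free 150 mM Tris at pH 8.0, because reducing buffers can impair that protein.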